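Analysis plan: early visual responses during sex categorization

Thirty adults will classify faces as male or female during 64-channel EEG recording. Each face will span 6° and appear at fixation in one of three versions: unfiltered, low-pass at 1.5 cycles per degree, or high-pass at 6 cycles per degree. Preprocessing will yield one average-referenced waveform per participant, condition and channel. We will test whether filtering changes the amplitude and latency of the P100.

**Electrodes.** All conditions will be measured at PO7 and PO8. Small, central high-pass faces can evoke a negative deflection at O1, O2 and Oz during the P100 period. Including these customary sites could therefore shrink the high-pass estimate and distort its latency.

**Verification.** Because findings differ across laboratories, we will first plot each condition's grand average at all five electrodes, with scalp maps near 100 ms. A collapsed average will not be used, since two positive responses can conceal a negative one. Sites will be retained only if every condition peaks positively there, regardless of effect size.

**Scoring.** One window, initially 60 to 140 ms, will be extended as needed to leave room around every condition's peak. We will record the amplitude and latency of the highest local maximum per participant, condition and electrode. Picks must precede the N170 at P7/P8. Absent peaks will be flagged and examined for reversal, and picks clustering at a boundary will prompt wider remeasurement of all conditions.

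**Tests.** Both measures will enter spatial frequency by hemisphere repeated-measures ANOVAs. We predict no direction, as the high-pass P100 may be earlier or later, and smaller or larger.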